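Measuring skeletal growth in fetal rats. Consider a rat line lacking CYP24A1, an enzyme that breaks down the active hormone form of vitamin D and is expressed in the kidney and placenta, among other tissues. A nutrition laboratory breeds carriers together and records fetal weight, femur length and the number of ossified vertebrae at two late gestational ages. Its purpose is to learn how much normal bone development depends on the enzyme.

A fetus can be genetically normal and still develop in an abnormal pregnancy. When a gene governs hormone exposure, a carrier mother or mutant neighbors may alter the growth of every fetus. Siblings could then match one another while all ossify late.

The design therefore requires two crosses run together: carrier × carrier and wild type × wild type, drawn from one colony and matched for age and parity. Skeletons are scored blind, and the two kinds of wild type are never combined.

Three quantities follow. The difference between nulls and their wild-type siblings measures the effect of fetal genotype. The difference between those siblings and the offspring of wild-type parents measures the effect of the cross. Together they add up to the departure from normal. Each age receives its own model, containing cross, genotype, sex, litter size and a random litter term, with mothers as the replicates between crosses.

The evidence for this concern comes from a different gene in mice. Whether it applies to these rats is settled by comparing the two wild-type groups.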